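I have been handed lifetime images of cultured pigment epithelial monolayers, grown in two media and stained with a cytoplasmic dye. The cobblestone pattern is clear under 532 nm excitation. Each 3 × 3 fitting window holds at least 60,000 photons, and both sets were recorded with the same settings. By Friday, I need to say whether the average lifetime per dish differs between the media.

Most people would fit each window and average by dish. Is there any reason I shouldn't? With sparse histograms, window fits can give shorter lifetimes than fits of photons pooled per cell, possibly because the slow tail is barely sampled. My windows hold 60,000 photons, though, so the approaches should converge.

I will fit two exponentials per window as usual, calculate τm = a₁τ₁ + a₂τ₂ with amplitudes summing to one, and compare media using dishes as replicates. Reports on pooling vary between labs, so I will confirm agreement on one image.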